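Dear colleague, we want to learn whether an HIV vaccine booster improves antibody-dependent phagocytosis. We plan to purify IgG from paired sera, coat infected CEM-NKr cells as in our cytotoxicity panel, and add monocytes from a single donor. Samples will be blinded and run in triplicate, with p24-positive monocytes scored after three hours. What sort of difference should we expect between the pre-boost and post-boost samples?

Before predicting a difference, I would ask whether the material you are carrying over can support the new readout at all. A target that serves for contact killing need not be small enough to engulf. If enclosure is the limiting step, strong and weak antibodies both land on the assay's floor, and any real gap between them disappears.

Your monocytes would be trying to take in CEM-NKr cells, which are bigger than they are. You may therefore see background at both visits and conclude that the booster adds nothing. Triplicates would only make that false answer look precise.

Infected CEM-NKr cells can yield no detectable phagocytosis, probably because of their bulk, while smaller primary CD4+ T cells work under the same protocol. Not every lab finds this, so settle it before spending the sera. Test both targets side by side with a known phagocytosis-promoting antibody, an irrelevant isotype and no antibody. Use 30,000 targets and 90,000 monocytes per well, and check that p24-positive monocytes lack surface CD3.

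Plan the main experiment around activated primary cells, three to four days after infection, with 10–40% p24-positive. Titrate the serum IgG in a pilot, and compare visits only once your positive control clearly exceeds the isotype.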